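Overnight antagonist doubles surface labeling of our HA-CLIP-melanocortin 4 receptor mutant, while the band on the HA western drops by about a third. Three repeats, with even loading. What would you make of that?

The antagonist is probably acting as a pharmacological chaperone, and your HA band is mainly the immature ER form. Helping the mutant fold and leave the ER would drain that band while raising surface labeling. If your tags follow a signal peptide, anti-HA can miss the mature, glycosylated form on a denaturing blot, even when that form predominates. So I wouldn't read the drop as a fall in total receptor.

This may vary with construct and antibody, so the quickest test is to blot the same lysates with anti-HA and an anti-SNAP antibody that recognizes CLIP. I'd expect anti-SNAP/CLIP to reveal a broad band that increases with antagonist and sits above the HA band.

Assign the bands on that blot. About 6 µM tunicamycin throughout expression should replace the mature band with a faster one. You can also digest lysates with Endo H and, separately, PNGase F, without boiling. Endo H shifts glycosylated precursor, while PNGase F collapses the glycoforms but may not restore HA detection. From undigested anti-SNAP/CLIP lanes, report the sum of both forms normalized to loading, and the mature fraction, which should rise with rescue.

To confirm which form reaches the surface, label cells with an impermeant CLIP dye and scan the gel for fluorescence. A permeant dye should show both forms.

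If both antibodies instead show the same full-length band, resistant to Endo H but shifted by PNGase F, consider redistribution, with the antagonist reducing constitutive internalization. Prelabeling the surface and following uptake with and without drug would test that.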